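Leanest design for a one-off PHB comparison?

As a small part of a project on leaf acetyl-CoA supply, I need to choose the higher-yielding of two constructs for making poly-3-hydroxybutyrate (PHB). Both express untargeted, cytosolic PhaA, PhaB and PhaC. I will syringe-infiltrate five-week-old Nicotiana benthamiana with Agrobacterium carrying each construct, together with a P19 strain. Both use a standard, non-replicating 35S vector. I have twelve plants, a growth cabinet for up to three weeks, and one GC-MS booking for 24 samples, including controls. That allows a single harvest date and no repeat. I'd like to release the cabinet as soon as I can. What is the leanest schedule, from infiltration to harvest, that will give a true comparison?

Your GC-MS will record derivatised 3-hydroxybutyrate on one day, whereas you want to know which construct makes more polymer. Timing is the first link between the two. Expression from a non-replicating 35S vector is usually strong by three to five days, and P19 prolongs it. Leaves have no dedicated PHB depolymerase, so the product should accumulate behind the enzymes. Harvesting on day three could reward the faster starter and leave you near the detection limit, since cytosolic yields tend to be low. You have the cabinet for three weeks but no chance to repeat, so the two possible mistakes have very different costs. Harvesting later than necessary loses a few days, while harvesting too soon loses the comparison. What tells us that a week would lift a low yield above the detection limit? The expression peak does not, since it describes the enzymes and says nothing about how fast they make polymer.

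The actual pace has to be measured, and the experimental evidence so far is limited. Cytosolic PHB tends to be still undetectable on day five, and quantifiable by about day thirteen if the tissue is re-infiltrated on day five. Whether fewer days or one infiltration would suffice is unknown. A few pilot samples would settle that, but you have no earlier GC-MS run, so I would keep both features.

Infiltrate nine plants on day 0 with the constructs on opposite leaf halves, plus two with P19 alone. Repeat with fresh, identical mixtures on day 5. Harvest and release the cabinet on day 13, then run eighteen samples, two controls and four standards. A shorter schedule risks leaving both constructs at background.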